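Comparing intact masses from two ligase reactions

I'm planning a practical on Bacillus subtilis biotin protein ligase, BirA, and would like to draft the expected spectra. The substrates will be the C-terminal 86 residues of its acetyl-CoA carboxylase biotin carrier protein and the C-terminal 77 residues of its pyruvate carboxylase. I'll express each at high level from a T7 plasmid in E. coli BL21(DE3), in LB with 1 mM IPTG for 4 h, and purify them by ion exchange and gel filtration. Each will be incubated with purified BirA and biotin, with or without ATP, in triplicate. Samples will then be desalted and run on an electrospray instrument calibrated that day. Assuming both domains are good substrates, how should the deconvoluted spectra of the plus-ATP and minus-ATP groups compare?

Intact mass records whether a domain carries biotin, regardless of when it was attached. Ligation adds 226.3 Da, the mass of biotin less water, so an inactive ligase would leave both groups identical.

The same adduct could arise during expression, because E. coli BirA can modify foreign biotin domains. To hide the comparison, however, it would have to modify most of the purified material. Strong T7 expression in unsupplemented LB generally outruns the host's ligase and biotin supply, and ion exchange may further separate the forms because biotinylation removes a lysine charge. A minor biotinylated peak is therefore plausible, but a dominant one is unlikely.

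Purified BirA can also carry bound biotinyl-AMP, permitting transfer without ATP. This supplies at most one biotin per enzyme, which matters little with catalytic amounts of ligase.

For both domains, the minus-ATP spectra should show mainly the unmodified mass, roughly 8 to 10 kDa, calculated from the construct sequence with allowance for initiator methionine removal. The plus-ATP spectra should show a dominant peak 226 Da higher, with little unmodified domain remaining after sufficient incubation. Any small +226 Da peak without ATP is background, and a spectrum of the untreated domain would identify its source.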